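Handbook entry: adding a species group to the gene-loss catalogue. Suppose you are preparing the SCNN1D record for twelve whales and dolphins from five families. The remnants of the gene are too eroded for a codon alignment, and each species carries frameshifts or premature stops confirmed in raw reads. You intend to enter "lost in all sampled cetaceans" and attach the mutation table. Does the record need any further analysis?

Remnants like these arise when a gene stops working and its sequence accumulates stops, insertions and deletions over many generations.

1. Identify what supports the claim, since that determines which checks apply. A statement about several families needs family-level tests when it comes from a pooled RELAX run. That run fits one selection intensity, K, and can report intensification while one family is relaxed. This record rests on mutations verified in every species, so there is no shared estimate to conceal a difference.
2. List each species' lesions by exon, with their read support. A reader can then confirm any one loss independently of the other eleven.
3. Leave out selection tests. RELAX needs a trustworthy codon alignment, which these fragments cannot supply, and K does not always track gene loss in any case.
4. Name the species examined, so that the scope of the statement matches the evidence.

Enter SCNN1D as lost in all twelve sampled cetaceans, attach the table and close the record.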